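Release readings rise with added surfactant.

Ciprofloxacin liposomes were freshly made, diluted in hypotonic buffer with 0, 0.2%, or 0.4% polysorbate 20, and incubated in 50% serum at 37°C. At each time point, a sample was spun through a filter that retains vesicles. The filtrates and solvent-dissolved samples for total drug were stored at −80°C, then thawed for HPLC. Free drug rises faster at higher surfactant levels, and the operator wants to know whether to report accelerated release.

Compare release from each preparation's own starting value, and accept a reproducible increase as faster release. The order of handling supports that ordinary reading.

Cold storage misleads when intact liposomes are frozen before their release is measured. In that case, sucrose cannot be relied on to stop surfactant-related clumping, and even polysorbate 20 mainly frees an initial portion of drug while the crystallized remainder leaves about half as quickly. Here, the vesicles had been removed or dissolved before anything reached the freezer. The division between free and encapsulated drug was already fixed, so process the run normally.

1. Bring the analytical samples to room temperature and mix until they are uniform and fully dissolved. Confirm that the standards and routine recovery checks meet the assay's usual limits.

2. Convert peak areas to concentrations, applying the dilution factors and any established correction for filter recovery.

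3. Divide each filtrate concentration by the matching total concentration and multiply by 100 to obtain percent free drug.

4. Work out 100 × (R30 − R0)/(100 − R0), where R0 and R30 are those percentages at zero and thirty minutes. The result is the share of encapsulated drug that escaped during incubation. Repeat for the other sampling times.

5. Plot the results for each surfactant level beside the surfactant-free preparation, showing the variation among replicates.

6. If the increase exceeds that variation, report that polysorbate 20 accelerated release in vitro. State the concentration, the hypotonic dilution, and the serum conditions, and note that separation preceded storage.

Faster release is the expected behavior of unfrozen ciprofloxacin liposomes given 0.2–0.4% polysorbate 20 under hypotonic conditions. Storing the filtrates gives no reason to add sucrose, screen other surfactants, or image the vesicles for crystals, and the experiment does not need repeating on that account.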